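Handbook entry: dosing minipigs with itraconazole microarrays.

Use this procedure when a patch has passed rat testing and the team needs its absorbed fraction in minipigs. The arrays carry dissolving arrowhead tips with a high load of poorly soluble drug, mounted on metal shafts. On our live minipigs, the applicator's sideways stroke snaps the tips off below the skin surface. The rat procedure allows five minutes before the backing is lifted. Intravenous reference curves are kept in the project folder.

1. Keep the five-minute application. Days of wear may be needed when drug-heavy tips must hydrate to leave their backing, but these separate mechanically, so waiting adds nothing.
2. Inspect the shafts and assay the backing and a skin wipe, because an occasional application may fail.
3. Follow plasma drug until it is unquantifiable, since embedded tips release slowly.
4. Divide the area under the plasma curve per loaded dose by the intravenous area per dose. This gives the fraction absorbed, which residue alone cannot establish.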